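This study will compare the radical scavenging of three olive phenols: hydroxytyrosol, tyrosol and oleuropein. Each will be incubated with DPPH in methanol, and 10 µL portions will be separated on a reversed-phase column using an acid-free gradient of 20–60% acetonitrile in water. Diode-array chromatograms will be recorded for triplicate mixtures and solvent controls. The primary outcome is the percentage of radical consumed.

The DPPH concentration will be fixed before any phenol is tested. The conventional 50–200 µM will not be adopted, because water-rich gradients reduce the radical during separation, exaggerating inhibition or abolishing the peak.

DPPH alone will be run at six levels from 0.5 to 3 mM under the study conditions. The ratio of radical area at 517 nm to reduced DPPH-H area at 330 nm will be plotted against concentration. The working level will lie on the plateau, once detector saturation has been excluded. We provisionally specify 2.5 mM, but support for that value is narrow, and our curve will override it. Any change of column, gradient or injection volume will trigger a new series.

Phenol doses will be raised to match. Inhibition will be calculated as 100 × (control area − sample area)/control area. Because some loss persists on the plateau, absolute values will use calibrated concentrations, with the remaining radical kept within the calibrated range. We will report the calibration intercept, since a high R² can conceal loss. Flavone will serve as an inactive control, and mixing should change neither its peak nor the radical's.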